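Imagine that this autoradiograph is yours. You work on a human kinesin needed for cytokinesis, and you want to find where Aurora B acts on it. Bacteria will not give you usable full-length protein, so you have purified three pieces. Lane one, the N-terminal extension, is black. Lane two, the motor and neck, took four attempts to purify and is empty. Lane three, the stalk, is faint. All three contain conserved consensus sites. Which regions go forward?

Most of you picked lane one. But flexible, soluble pieces have an advantage in this assay. A motor made in bacteria may be misfolded, even when its band looks perfect. You can get nothing from a long fragment and efficient labeling from a shorter piece of that very fragment. We don't know how often, and misfolding is only the likely explanation, so you do the comparison yourself.

Start with your alignment and mark the predicted sites, including those inside the motor. Design fragments around the clusters, a couple of hundred residues each. Now, here is the part to write down. For every cluster in or next to the motor, also make a nested piece of about 120 residues. Yes, you may cut into the domain. Aim for loops, and leave each site some neighbors.

Record how soluble everything is. Add Aurora B with INCENP, and run dead kinase, tag alone and no substrate. Subtract background and divide by moles of substrate. If any piece labels reproducibly, and the labeling needs active kinase, its region goes forward.

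What if it's still blank? Shorten it or slide the boundaries. Don't be reassured because some other kinase labels it. You may drop the region, for now, when short, soluble versions also fail.

Then mutate conserved sites from every positive region. Lane one gets no priority, because blackness on film doesn't tell you what the cell needs.

Of course, you may have exposed a residue that is normally buried. So confirm it with an alanine mutant or mass spectrometry, look for it in native protein, and try rescuing null cells with alanine and glutamate versions. If neither works, perhaps the phosphate must cycle, or perhaps you broke the motor.

Finally, all this matters less if you have folded, active full-length protein, and short pieces can fool you if your kinase docks far from its target.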